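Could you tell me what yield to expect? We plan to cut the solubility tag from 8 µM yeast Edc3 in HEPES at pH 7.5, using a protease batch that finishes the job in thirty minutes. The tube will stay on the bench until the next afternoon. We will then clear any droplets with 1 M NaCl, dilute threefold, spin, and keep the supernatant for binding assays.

Most people would ask about incomplete cleavage, but your protease has ample time. I am more concerned about the day that the product spends with nothing to stabilise it. A waiting sample goes on changing, so that less and less remains in the form you prepared. Even frozen water extracts of dried blood can gain the metabolite NAD+, probably because surviving enzymes keep making it.

Your protein will wait in droplets, where it probably rearranges into a more tightly bound state. Expect a poor yield, with much of the Edc3 in the pellet you meant to discard.

Working faster won't be enough, because of some facts peculiar to this protein. Edc3 condensates resist both salt and glycerol, and they form below 1 µM, whereas your dilution leaves nearly 3 µM. They do dissolve in arginine, and need less at one hour than at one day.

Keep most of your stock tagged and cleave a little. Within an hour of condensation, add pH-adjusted arginine to 0, 50, 100, 250, 500 and 750 mM, at equal protein concentration. Yield has to be measured, so compare supernatant with unspun sample on a gel. Take the lowest dose that recovers nearly everything, keep it in subsequent buffers, and run your assays that day.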